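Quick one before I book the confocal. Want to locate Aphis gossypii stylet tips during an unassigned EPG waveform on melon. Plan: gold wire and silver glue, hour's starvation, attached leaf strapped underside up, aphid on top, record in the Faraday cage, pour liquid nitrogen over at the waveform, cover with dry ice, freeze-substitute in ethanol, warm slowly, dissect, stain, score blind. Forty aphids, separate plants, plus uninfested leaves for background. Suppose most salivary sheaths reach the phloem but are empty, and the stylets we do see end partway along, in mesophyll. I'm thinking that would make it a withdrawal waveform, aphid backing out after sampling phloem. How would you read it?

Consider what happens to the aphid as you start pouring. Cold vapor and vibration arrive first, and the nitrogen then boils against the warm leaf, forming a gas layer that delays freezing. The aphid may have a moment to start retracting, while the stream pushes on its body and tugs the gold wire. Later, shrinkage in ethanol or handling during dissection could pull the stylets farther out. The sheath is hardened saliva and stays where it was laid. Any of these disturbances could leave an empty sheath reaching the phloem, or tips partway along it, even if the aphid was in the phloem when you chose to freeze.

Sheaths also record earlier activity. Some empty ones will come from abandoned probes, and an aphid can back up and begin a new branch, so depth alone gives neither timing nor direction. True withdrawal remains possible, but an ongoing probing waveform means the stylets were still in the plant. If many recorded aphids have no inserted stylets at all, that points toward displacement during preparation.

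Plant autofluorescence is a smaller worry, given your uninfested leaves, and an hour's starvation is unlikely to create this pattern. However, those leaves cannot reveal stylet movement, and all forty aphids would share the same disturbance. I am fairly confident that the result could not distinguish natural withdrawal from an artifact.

Which disturbance acts while the stylets are still free to slide? Once frozen and fixed, the tissue should hold them better, and so small an insect has little time to retreat. The stream, however, strikes an exposed, tethered aphid before the leaf beneath has frozen. Knocking it off would empty the sheath, and shifting it slightly would leave the tips in mesophyll. A control frozen the same way might expose that damage, but would still not locate your tips. A melon leaf is thin enough that it should freeze quickly from the other face, with the blade shielding the insect.

I would leave the waveform unassigned and repeat with the pour reversed. Anchor the wire to the leaf holder, let the aphid grip, and turn the holder so that it hangs underneath. Confirm that the waveform continues, then pour onto the upper surface while recording. Pilot this before booking to see how many freezes retain stylets, and score only visible tips.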